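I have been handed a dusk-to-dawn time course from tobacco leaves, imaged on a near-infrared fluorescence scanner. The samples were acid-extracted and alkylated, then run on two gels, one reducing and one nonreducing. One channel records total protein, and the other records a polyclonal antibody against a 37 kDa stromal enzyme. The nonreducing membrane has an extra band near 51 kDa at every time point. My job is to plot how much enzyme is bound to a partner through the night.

Before I plot anything, I need to know whether that band contains the enzyme. The Rubisco large subunit, RbcL, dominates these extracts at 50–55 kDa and can give more nonspecific signal without reductant. Dividing the upper band by total antibody signal could therefore give me a tidy curve of background. Neither the clean reducing membrane nor the thiol trapping establishes its identity.

I already have a total protein channel, so I will overlay the two images. If the extra band follows the position and outline of RbcL, I will provisionally leave it out of the calculation. I will also check whether the monomer is weaker without reductant. A strong extra band with no monomer loss favors background, although transfer can differ between forms.

The evidence for this effect is narrow and may not extend to our antibody or scanner. We have no knockout, so I will probe unreduced samples with preimmune serum, an unrelated antibody and secondary antibody alone. The same band in those controls would point to background. The binding curve waits until I can show that the enzyme is there.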